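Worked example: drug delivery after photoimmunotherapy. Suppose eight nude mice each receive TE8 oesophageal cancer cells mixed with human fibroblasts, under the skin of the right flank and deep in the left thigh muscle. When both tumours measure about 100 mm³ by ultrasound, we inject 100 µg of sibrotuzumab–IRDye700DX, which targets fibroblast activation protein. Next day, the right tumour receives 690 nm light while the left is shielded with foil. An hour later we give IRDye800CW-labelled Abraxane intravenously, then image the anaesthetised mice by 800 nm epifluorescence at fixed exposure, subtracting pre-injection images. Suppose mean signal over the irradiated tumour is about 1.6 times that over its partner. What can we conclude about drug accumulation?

The irradiated tumour lies just under the skin, while its control is buried in muscle. Epifluorescence favours shallow sources, because tissue scatters and absorbs both the excitation and the emitted light. Even near 800 nm, a few extra millimetres can cut the signal by roughly half or more, so equal drug contents could easily give a 1.6-fold difference. This bias favours the treated tumour in every mouse. Fixed exposure does not correct it, and subtracting pre-injection images removes background without restoring lost light. The two sites may also differ in blood supply and vessel leakiness.

We therefore cannot conclude that photoimmunotherapy increased accumulation. It may have done, but treatment is completely confounded with location.

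We should repeat the experiment with matched subcutaneous tumours on both flanks, randomise which receives light, and confirm uptake by measuring dye or paclitaxel per gram of excised tumour. Homogenising the existing tumours would remove the optical bias, but we would still need unirradiated mice with the same two implants to separate treatment from site.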